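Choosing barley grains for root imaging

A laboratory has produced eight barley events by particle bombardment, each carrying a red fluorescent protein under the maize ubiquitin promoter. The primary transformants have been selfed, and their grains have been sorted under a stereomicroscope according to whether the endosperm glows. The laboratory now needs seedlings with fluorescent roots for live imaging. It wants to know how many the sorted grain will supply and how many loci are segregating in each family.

Endosperm and embryo normally inherit the same inserts, but they do not always both express them, even from a constitutive promoter. In bombarded wheat, the usual mismatch is a bright endosperm beside a dark embryo, so endosperm counts overstate expressing seedlings by roughly a tenth. Many events lose almost nothing, while a few lose every seedling. That estimate rests on narrow evidence and may not transfer to barley, so agreement must be measured for each event, including those with a clean 3:1 endosperm ratio.

1. Take a random sample of each family, including dark grains. Cut each grain, score its endosperm, and germinate the embryo half in a numbered well. Score the root after a few days.
2. Count grains positive in both tissues (a), endosperm only (b), seedling only (c), and neither (d). This pairing is the essential step, because similar totals can conceal disagreement within grains.
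3. Estimate the yield from N bright grains as N × a/(a+b). If n bright grains give no failures, the 95% upper limit on the failure rate is about 3/n. Thirty perfect matches therefore still allow a loss of 10%.
4. Test each tissue separately against 1:1, 3:1 and 15:1. Sum (observed − expected)²/expected over the bright and dark classes, and reject a ratio when the sum exceeds 3.84. Sometimes none fits.
5. Read a fitting ratio as a count of expressing loci. Several linked copies can segregate 3:1, so this ratio does not establish a simple insert.
6. Choose the plants for imaging by their roots. Use PCR on dark seedlings to separate silent carriers from plants without the transgene, and check expression again in the next generation.

Keep several independent events until these counts are complete. Sowing more grain compensates for a modest loss, but it cannot rescue an event whose seedlings never express.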